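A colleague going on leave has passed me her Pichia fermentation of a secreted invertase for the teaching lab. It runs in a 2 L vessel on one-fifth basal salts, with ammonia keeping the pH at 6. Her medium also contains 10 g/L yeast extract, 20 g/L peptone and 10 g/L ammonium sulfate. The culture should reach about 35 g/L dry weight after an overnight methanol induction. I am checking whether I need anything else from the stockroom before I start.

Counting up the nitrogen already in the recipe comes first. One-fifth salts are risky when ammonia titration is the sole source, because the reserve is small and abrupt proteolysis can take all the product. That is when I would include about 5 g/L ammonium chloride from the outset. Here, her ammonium sulfate contributes around 150 mM ammonium, more than that addition would, and the peptone and yeast extract supply further nitrogen. The reserve is ample for this modest culture. I need nothing extra and will follow her protocol unchanged.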